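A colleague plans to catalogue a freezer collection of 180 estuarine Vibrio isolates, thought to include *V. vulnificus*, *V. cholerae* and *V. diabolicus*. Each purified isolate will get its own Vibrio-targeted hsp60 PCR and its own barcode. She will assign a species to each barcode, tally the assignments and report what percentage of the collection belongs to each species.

The plan is sound. Hsp60 sequencing overrepresents *V. vulnificus* and *V. cholerae* when cultured species are processed as a mixture and their read shares are taken for cell shares. Here, every isolate is amplified separately, and its reads only supply a name. An isolate that amplifies strongly still counts once, just like one that gives barely enough reads to identify.

No counted-cell mixtures or read adjustments are needed. She should divide each species' isolate count by 180, multiply by 100, and report that as the make-up of the collection.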